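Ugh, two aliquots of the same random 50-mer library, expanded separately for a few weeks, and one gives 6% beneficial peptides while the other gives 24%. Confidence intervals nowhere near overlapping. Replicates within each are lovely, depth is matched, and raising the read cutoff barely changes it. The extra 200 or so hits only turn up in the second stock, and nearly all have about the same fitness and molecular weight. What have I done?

Most likely you have counted one clone about 200 times. If it took over much of the second stock during expansion, its mutants and its PCR and sequencing errors could be plentiful enough to pass your cutoff as separate peptides. They would share its fitness, have almost the same mass and replicate beautifully. Your confidence intervals would also be far too narrow, because they assume independent peptides.

Align the extra hits at the DNA level, including the constant flanks, alongside the most abundant sequences in that stock. I expect you will see one huge parent surrounded by variants one or two bases away. Read errors should each stay at a small, steady fraction of its count. Real mutants arising during expansion could look similar, but they would still be one lineage.

If so, the fix is computational. Pool the peptide sequences from both stocks and cluster them by single linkage on Hamming distance, or edit distance if lengths differ. Unrelated 50-mers differ at about 47 positions, so this will not merge them by accident. Try a cutoff of about 10 mismatches and check that membership holds on either side of it. Within each stock, represent each family by the member whose fitness has the smallest standard error, since choosing the fittest would inflate the hits. Normalise to neutral controls or the median family, since a dominant lineage distorts total-read normalisation, and redo the calls.

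Your hit rate is then significantly rising representatives divided by families, with the interval based on those counts. Report both sequence and family totals, and compare the stocks on families present in both. I would expect the 24% to fall to around 6%, though the first stock's rate may shift too. Either figure describes only families abundant enough to detect, which probably favours the less harmful ones.

If the hits form a family but the parent does not fit your library design, suspect a contaminating construct and search it against the vector and your lab's other plasmids. If they turn out to be unrelated, check whether they share an early stop or a frameshift into the vector, which could make different inserts yield much the same product. Failing that, retransform plasmid from both stocks into fresh cells and rerun them side by side.

Before calling the parent beneficial, reclone it into fresh vector and host and compete it against a frameshifted control, because it may have hitchhiked on a host or backbone mutation, or simply be harmless in a pool of mostly harmful peptides. For future screens, start from early frozen aliquots and keep expansion brief.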